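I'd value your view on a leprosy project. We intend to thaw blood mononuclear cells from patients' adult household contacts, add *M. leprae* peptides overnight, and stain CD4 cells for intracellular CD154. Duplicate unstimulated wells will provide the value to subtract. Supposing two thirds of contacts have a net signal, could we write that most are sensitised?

That claim needs an activation signal to mean prior encounter, yet everyone you're testing is exposed, so you can't see how often it appears otherwise. With any marker that has a busy baseline, subtraction leaves fluctuations and whatever stimulation does non-specifically. Duplicates only reduce the former.

With tuberculosis antigens, overnight CD154 by itself can greatly inflate the number judged sensitised, whereas cytokines track conversion on the standard blood test. Findings vary among groups, and the signal's origin is unexplained. I can only suspect the same with your peptides, but it would lead you to exaggerate household transmission.

For now, you could claim only CD154 upregulation whose specificity is unconfirmed. To go further, count CD4 cells producing IFN-γ, TNF or IL-2, and list CD154-only cells apart. Borrow the tuberculosis criteria as a starting point: a false discovery rate of 0.01 or below, plus at least three times the unstimulated frequency. Before classifying any contact, check whether each readout separates patients with tuberculoid leprosy from local people with no known exposure.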